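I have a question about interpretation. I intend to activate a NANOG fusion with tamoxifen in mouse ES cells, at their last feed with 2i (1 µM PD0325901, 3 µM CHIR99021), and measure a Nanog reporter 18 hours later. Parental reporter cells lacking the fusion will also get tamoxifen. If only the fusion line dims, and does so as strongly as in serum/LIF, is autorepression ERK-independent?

Most people would ask about side effects of tamoxifen, which your parental cells cover.

What nothing covers is whether your "off" condition is off. A baseline with some activity left can already deliver much of the effect, so adding more changes little and the activity looks unimportant. Plant cells with an inducible auxin-making gene show this: expression without inducer is enough to encourage callus growth, masking the gene's benefit in an on-versus-off comparison.

Similarly, your two media may both supply enough ERK, and equal repression would then lead you to dismiss a pathway that is required. With CHIR present, phosphorylated ERK can recover from about eight hours after feeding, whether or not NANOG is activated. This probably explains why autorepression survives 2i but disappears under PD alone.

Add cultures adapted for two passages to serum/LIF with just 1 µM PD, with and without tamoxifen. Results elsewhere are inconsistent, so compare phosphorylated ERK in PD and 2i at 1, 4, 8, 12 and 18 hours. If repression is lost under continuous suppression and kept where the signal recovers, infer dependence.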